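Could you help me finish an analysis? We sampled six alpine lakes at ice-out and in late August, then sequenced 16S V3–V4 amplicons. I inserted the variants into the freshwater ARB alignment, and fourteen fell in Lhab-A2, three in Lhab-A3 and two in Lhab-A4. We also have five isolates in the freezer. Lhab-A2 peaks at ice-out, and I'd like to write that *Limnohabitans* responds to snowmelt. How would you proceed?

Realign the references together with your variants before calling that peak *Limnohabitans*. Lhab-A2 appears to comprise a *Limnohabitans* lineage, LimD, and a lineage related to *Polaromonas*. These genera differ so little that minor alignment errors can merge them, and neither bootstraps nor another algorithm will expose that.

1. Export references covering the breadth of all three tribes. Add near-full-length sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus. Misplaced references only show up when their real relatives are present.
2. Take out every gap and align the entire collection, variants included, with MAFFT. These first two steps matter most.
3. Choose a model from the data, such as GTR+Γ+I, and infer maximum likelihood and Bayesian trees.
4. Rerun with everything cut to V3–V4, and also with the original alignment. Rely on groups that keep their support at both lengths once realigned.
5. See whether each tribe remains one clade. If Lhab-A2 separates, record where each of your fourteen variants goes.
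6. Inspect the R-BT065 and Rho-BAL47 probe sites wherever sequences cover them. LimD has both targets, and the *Polaromonas* relatives have neither. Your amplicons miss the R-BT065 site, but longer isolate sequences can cover it. Its absence alone doesn't exclude *Limnohabitans*, since LimA (Lhab-A3) lacks it too.
7. Assign genera where stable placement and available signatures agree. List the others as Comamonadaceae with their tribe, and leave Lhab-A4 unresolved.
8. Check the isolates' placement against their more variable 16S–23S spacers, watching for differing operon copies.

Then replot the seasonal pattern by lineage. The *Polaromonas* relatives are known mostly from snow, ice and arctic streams, and LimD mainly from oligotrophic to mesotrophic lakes. Both can inhabit mountain lakes, so habitat cannot identify your peak. LimD was defined without cultures, and how often the label misleads is unknown, so let your own trees decide the wording.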